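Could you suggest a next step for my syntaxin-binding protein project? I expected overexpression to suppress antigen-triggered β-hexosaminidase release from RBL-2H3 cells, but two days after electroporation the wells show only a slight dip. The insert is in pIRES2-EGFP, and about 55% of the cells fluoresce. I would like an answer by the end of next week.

Nonexpressing cells keep secreting normally, masking nearly half of any inhibition. Your plasmid carries neomycin resistance, and just one day of selection can lift purity to almost 90%.

Electroporate at least double the cells, rest them for 24 hours, then add 0.6 mg/ml G418 until hour 48, treating the empty vector identically. Wash, replate equal live-cell numbers, sensitize with IgE and measure fractional release.

This timing has only one laboratory's support, so verify enrichment by flow cytometry, and trust a negative result only if a known enhancer works alongside it.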